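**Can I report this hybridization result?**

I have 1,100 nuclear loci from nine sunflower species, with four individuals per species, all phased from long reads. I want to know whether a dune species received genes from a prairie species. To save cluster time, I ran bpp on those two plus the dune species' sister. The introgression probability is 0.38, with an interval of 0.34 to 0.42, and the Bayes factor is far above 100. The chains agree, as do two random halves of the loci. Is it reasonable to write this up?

**Best answer:** Yes. Dropping species is a worry when you have one sequence per species and introgression of only a few percent. A decisive verdict can then come and go with the species included and the other gene flow modelled, so you would need to vary both and run all species.

Your estimate is 38%, and it rests on several phased individuals per species. Strong events appear much less vulnerable, and your sampling provides direct information about population sizes. Report φ, its interval and the Bayes factor as usual, stating the tree and priors you used.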